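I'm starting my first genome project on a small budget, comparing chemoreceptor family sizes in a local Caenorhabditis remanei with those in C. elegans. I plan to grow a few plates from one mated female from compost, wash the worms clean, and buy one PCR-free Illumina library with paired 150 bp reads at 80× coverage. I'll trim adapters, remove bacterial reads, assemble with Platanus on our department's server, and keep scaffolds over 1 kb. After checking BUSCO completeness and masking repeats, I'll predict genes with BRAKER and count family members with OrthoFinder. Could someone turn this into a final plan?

The biggest risk comes from the worm itself. Unlike the largely selfing C. elegans, C. remanei outcrosses and is extremely diverse. One wild mated female can found a culture carrying four haplotypes, or more if she had several mates. Divergent alleles may assemble separately, after which BRAKER would predict each as a gene and OrthoFinder would count them as paralogs. I think this is likely enough to produce a convincing but false chemoreceptor expansion.

Platanus is built to merge heterozygous sequence, but several haplotypes at uneven frequencies, with one short-insert library, may defeat it. BUSCO completeness could still look excellent, and even its duplication score may understate the problem in rapidly evolving receptors. Inbreeding would take months, risk losing the line and probably leave some heterozygosity, while purging similar scaffolds could delete real duplicates. Read depth offers a cheaper answer, because separately assembled alleles share one locus's worth of reads, whereas true copies each contribute a full share.

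Bacteria are a smaller concern given your washing and filtering, and 80× PCR-free coverage suits depth measurement well. However, fragmentation and missed predictions could lower your counts relative to the curated C. elegans annotation, and you cannot assume the opposing errors will cancel.

Keep your culture, library and pipeline, but estimate family sizes from depth. Map the cleaned reads back, placing each once and retaining ambiguous matches. For each family, sum the depth over the same conserved coding region in all members, then divide by the full-depth peak of single-copy BUSCO genes, allowing for lower X coverage from males. Also put public C. elegans N2 reads, reduced to 80×, through the identical pipeline and use those estimates as your comparison. Call a family expanded only when the difference survives depth correction and clearly exceeds the pipeline's error against the known N2 count.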